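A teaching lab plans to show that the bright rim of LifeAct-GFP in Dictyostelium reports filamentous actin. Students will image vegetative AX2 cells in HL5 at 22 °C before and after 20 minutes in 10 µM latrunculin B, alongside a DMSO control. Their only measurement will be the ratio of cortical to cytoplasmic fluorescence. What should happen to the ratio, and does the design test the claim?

Cortical fluorescence has two sources, free probe and probe bound to cortical filaments. Call these F and B. Cytoplasmic fluorescence approximates F, so after background subtraction the ratio is roughly

R = (F + B) / F = 1 + B/F.

Latrunculin B sequesters actin monomers. Filaments continue to turn over but are poorly replaced, so the cortex loses F-actin and releases its probe. B falls, F rises, and R moves toward one. DMSO alone should leave R about where it started.

The same treatment fails when the aim is to rid these amoebae of tunneling nanotubes, because it makes those connections more than ten times as common. That matters whenever a conclusion assumes the cells are unconnected. Here, however, the sole readout is cortical signal, and no step above involves the number of connections. The cortex loses actin whether or not the cell is joined to a neighbor.

Keep latrunculin B as planned. Measure R before and after treatment in both dishes, and take a drug-specific fall as evidence that the rim reports F-actin.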